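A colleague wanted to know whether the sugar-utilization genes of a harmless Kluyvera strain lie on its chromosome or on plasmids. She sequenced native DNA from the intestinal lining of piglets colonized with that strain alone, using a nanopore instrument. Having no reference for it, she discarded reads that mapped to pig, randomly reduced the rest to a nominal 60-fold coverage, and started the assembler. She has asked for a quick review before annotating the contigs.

The weak point is treating everything that missed the pig genome as Kluyvera. Pig repeats miss it too, and bacterial reads may be a small minority of that pool. Her true coverage could therefore be far below 60-fold. Using the entire pool would restore coverage but risk bogus plasmids and a graph too tangled to place her genes.

As a close relative of E. coli, Kluyvera should carry Dam adenine methylation, which pig DNA lacks. She should return to the signal, call 6-methyladenine with MM and ML tags retained, and identify Dam sites directly in the reads. Sites above 0.8 probability count as positive and those below 0.2 as negative. A reasonable first filter keeps unmapped reads with at least three counted sites and no more negatives than positives. Pig-mapped reads should almost always fail it. Coverage estimation and downsampling belong after this selection.

The approach rests on thin evidence from E. coli, so she should look for a distinct methylated read population, verify the dam gene, and compare the new graph with her unfiltered assemblies.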